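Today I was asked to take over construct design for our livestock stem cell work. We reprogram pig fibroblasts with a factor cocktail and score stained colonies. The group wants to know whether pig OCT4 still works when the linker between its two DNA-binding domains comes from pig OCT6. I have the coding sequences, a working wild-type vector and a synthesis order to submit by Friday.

I first need to decide where the linker ends. I could count back from a conserved homeodomain position and trade equal numbers of residues, but the homeodomain starts with a basic cluster, and paralogs can differ in its length. If OCT6 has the longer one, that count would deliver its leading residue along with the linker. I'd have added a positive charge beside a DNA-binding element, which might turn a weakened factor into one that gives no colonies.

So I'll work in this order.

1. I'll superimpose models of the parents and begin the exchange after the last equivalent residue of the POU-specific domain.
2. I'll highlight the full stretch of arginines and lysines in each parent separately, including any that precede the official homeodomain start.
3. I'll pin those stretches together at both ends and put a gap within the shorter. The gap exists only in the alignment, so nothing gets deleted from either cluster.
4. I'll take OCT6 up to the residue before its cluster, then continue from the first residue of OCT4's cluster. This is the choice that matters most, and I won't pad or trim to restore the original length.
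5. I'll translate the assembled construct and inspect both seams. The cluster must have OCT4's exact sequence, length and charge.
6. If reasonable alignments still dispute a residue, I'll order constructs with and without it. A third with a neutral residue there would help distinguish charge from spacing.

All of them will go into the same batch of fibroblasts alongside wild type, with expression matched by blotting a shared tag. I can assign to the linker whatever deficit survives the change of boundary.

I shouldn't predict a colony yield. The precaution rests on a single mouse paralog pair, with the mechanism unsettled, and my variants will show whether it matters in pig. If we disagree with a published swap, I'll compare junctions first.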